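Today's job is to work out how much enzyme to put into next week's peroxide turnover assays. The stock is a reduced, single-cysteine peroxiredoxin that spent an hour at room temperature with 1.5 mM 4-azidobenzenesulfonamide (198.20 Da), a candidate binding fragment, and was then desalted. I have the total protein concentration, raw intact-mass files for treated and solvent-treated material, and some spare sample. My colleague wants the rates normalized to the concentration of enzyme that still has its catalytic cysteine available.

I cannot simply use total protein. This fragment is an aryl azide, and at millimolar levels it could have consumed some of that reactive thiol within the hour, even without click reagents. Counting modified molecules as available would make the normalized rates too low.

I will reprocess the files with a window reaching below the parent and integrate three positions: unchanged protein at 0, sulfenamide at 198.20 − 28.01 = +170.19 Da, and sulfur loss at −32.06 Da, which is not the −34.08 of dehydroalanine. My estimate is then:

Available enzyme = total protein × I(0) / [I(0) + I(+170) + I(−32)].

Here I is peak area, and any other protein forms also go in the denominator. The −32 signal belongs there whether it arose in solution or from adduct fragmenting in the source. Omitting it would inflate my answer.

Both products should be absent from the solvent run and from an aliquot capped before treatment. Evidence for this chemistry on proteins is slim, and the forms may ionize unequally, so I will check my estimate with a free-thiol assay.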